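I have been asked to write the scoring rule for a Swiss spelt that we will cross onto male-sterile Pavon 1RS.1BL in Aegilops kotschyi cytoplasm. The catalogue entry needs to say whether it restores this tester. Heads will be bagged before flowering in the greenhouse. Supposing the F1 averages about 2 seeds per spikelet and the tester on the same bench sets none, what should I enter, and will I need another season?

Two seeds per spikelet under a bag is what one working copy of Rf(multi) normally gives. It is only about two thirds of full set, but this F1 gets just one intact 1B, from the spelt, so I should expect no more. The empty tester heads would show that the sterility is holding on that bench and that the bags are keeping stray pollen out.

I would ask for another season if the F1 were almost barren. Some spelts and bread wheats behave that way with this tester and then restore normally in first-backcross plants carrying the same single 1B. A negative entry therefore has to wait for a cross to the maintainer.

In the case I am supposing, restoration is visible in the very cross that the catalogue asks about, and a backcross has nothing left to uncover. I will name the tester in the entry, as usual, so that anyone using another female knows to make their own F1. On that result I will enter the spelt as restoring Pavon 1RS.1BL in kotschyi cytoplasm and release the bench.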